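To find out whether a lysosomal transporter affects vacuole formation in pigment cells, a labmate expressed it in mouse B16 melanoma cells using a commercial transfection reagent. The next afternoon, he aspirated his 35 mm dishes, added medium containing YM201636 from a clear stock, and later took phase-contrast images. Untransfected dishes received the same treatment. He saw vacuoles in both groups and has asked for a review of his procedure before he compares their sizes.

The step to change is the move straight from old medium to drug. YM201636 can readily precipitate in the presence of transfection reagents, and aspirating once does not clear them. His transfected cells may have received less dissolved inhibitor, which could pass for a protective effect of the transporter.

The clear stock does not exclude this, since precipitation happens in the dish, and an overnight gap is not known to help. Nor do the vacuoles exclude it. They show only that some drug was active, and in HeLa cells as little as 100 nM has mild effects within four hours.

He should rerun the experiment as follows.

1. Prepare transporter-transfected, mock-transfected, and untransfected dishes, with vehicle controls.
2. Warm at least 8 mL of complete medium for each dish.
3. Make one batch of drug medium and one of vehicle medium, using fresh medium that has had no contact with transfection reagent.
4. Remove the old medium, gently add about 2 mL of drug-free complete medium, rock, and draw it off.
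5. Continue until every dish, including each control, has had **at least three washes**. Keep the cells from drying.
6. Add drug or vehicle, start the clock, and return the dishes to the incubator.
7. Examine them for crystals or new particles just after dosing and again before imaging, alongside the transfected vehicle control.
8. Compare vacuolation in the mock-transfected and untransfected dishes. If the mock response is weaker, or precipitate appears, repeat with extra washes before increasing the concentration.

He should choose his dose and exposure time using washed B16 cells, because HeLa conditions may not transfer. Apilimod offers a second inhibitor for confirmation, starting at about 30 to 100 nM for four hours.

This advice rests on an observation at the bench. The mechanism, the size of the loss, and the best number of washes are unsettled, so steps 7 and 8 are how he can check it for his own reagent.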